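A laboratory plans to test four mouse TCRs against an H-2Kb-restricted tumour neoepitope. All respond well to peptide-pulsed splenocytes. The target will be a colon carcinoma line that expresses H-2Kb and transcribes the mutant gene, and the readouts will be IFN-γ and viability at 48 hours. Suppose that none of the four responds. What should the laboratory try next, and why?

The design treats expression of a gene in one cell type as proof of an adequate stimulus. However, translation, cleavage, transport and loading all lie between transcript and displayed epitope, and their yields vary among cells. A negative therefore confounds an inadequate receptor with an inadequate target.

Pulsed splenocytes sidestep that pathway, so nothing establishes that the carcinoma presents enough, and usable TCRs might be abandoned. Human TCRs against hepatitis B S172 can likewise miss one antigen-positive line while recognizing others, perhaps owing to sparse antigen, modest avidity and cell background. Whether that applies in this mouse system needs testing.

The laboratory should retain all four and rescreen across both antigen dose and cell background. It should overexpress the full-length mutant protein in the carcinoma and in an unrelated H-2Kb-positive line, with counterparts lacking the mutation. Rescue by extra antigen within the carcinoma would implicate quantity, whereas a difference between lines at similar antigen and MHC levels would implicate background. A TCR should be dropped for nonrecognition only if it misses a target that another of the four recognizes specifically. Survivors still need confirmation on tumour cells with natural expression.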